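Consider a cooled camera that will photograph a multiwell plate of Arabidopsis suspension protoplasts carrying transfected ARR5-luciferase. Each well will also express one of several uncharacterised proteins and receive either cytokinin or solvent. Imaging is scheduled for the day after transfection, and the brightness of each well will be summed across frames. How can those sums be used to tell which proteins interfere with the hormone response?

A hasty reading of next-day images would mistake bright wells for a healthy assay, although little induction would remain for any protein to block.

Write the summed solvent light as B and the summed cytokinin light as B + S. The response is their difference, S, and it must stand clear of replicate scatter. An overnight rest raises B and severely reduces induction, perhaps through masking by accumulated luciferase. Subtracting B does not restore the response, so imaging should begin about six hours after transfection.

Even then S is small, because B-type response regulators are in short supply. Adding 0.5–2 µg of ARR2 plasmid to 3 µg of reporter, with total DNA equalised, gives roughly 2B and 7S or more.

However, ARR4, ARR7 and ARR15 cease to block induction when ARR2 is added. An unchanged S under that condition therefore cannot exclude an inhibitor. Without ARR2, the small S can also miss inhibition, so the curves and total sums need comparing too.

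Start the camera at six hours, and image every protein both with and without ARR2.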